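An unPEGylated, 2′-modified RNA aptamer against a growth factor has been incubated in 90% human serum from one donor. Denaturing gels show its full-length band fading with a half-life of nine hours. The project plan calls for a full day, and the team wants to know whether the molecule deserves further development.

Nucleases erode the band as exp(−kt), giving a half-life of 0.693/k. Roughly, k is the aptamer's susceptibility multiplied by the serum's activity. That activity can vary over tenfold, so nine hours describes the donor as well as the molecule. Dividing by a reference's half-life in the same serum approximately cancels it.

Therefore, run clinically validated pegaptanib's unPEGylated oligonucleotide alongside. Because cancellation is imperfect, use three or more separate sera, and because k may be large, start sampling within minutes. Advance if the ratio reaches one in the most active serum and survival elsewhere suits the intended use.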